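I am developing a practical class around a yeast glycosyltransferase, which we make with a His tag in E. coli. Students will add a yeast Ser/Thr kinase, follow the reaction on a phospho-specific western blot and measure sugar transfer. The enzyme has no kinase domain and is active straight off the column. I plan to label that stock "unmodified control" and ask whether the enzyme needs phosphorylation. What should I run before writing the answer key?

Compare your stock with phosphatase-treated and rephosphorylated portions before you label it. Lacking a kinase domain does not protect a protein from the host's own Ser/Thr kinases. Their phosphate could raise your blot background, block the yeast kinase's sites and account for the activity you see. The evidence is limited and may not extend to your enzyme. If intact mass spectrometry shows no modification, you can skip the pretreatment.

1. Dialyze against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT, with salt if needed for solubility. Set aside an untreated aliquot.
2. Add lambda phosphatase in its buffer with 1 mM MnCl₂ and hold at 30°C for two hours. Find the dose beyond which the band fades no further. Take a phosphatase-free mock through everything.
3. Repurify the enzyme, making sure the phosphatase does not share its tag. Alternatively, add orthovanadate to every sample once you know the downstream enzymes tolerate it.
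4. Give part of the treated protein your kinase for one hour at 30°C in 50 mM HEPES pH 7.9, 10 mM MnCl₂ (or its preferred metal), 1 mM DTT and 0.2 mM ATP. Give another part a kinase-dead version, or the tag alone if you have none.
5. Blot all samples and divide each phospho-signal by the His signal. Measure sugar transfer using equal amounts of enzyme.

If phosphatase lowers signal and activity relative to the mock and kinase brings both back, your key should say that phosphorylation probably promotes activity. Without that return, the loss could simply be damage. If activity persists after confirmed phosphate removal, write that phosphorylation is dispensable in this assay. If the band will not fade, investigate antibody specificity or buried sites first.

Remind students that a strict requirement needs site mapping and mutants, and that regulation in living yeast is a separate question.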